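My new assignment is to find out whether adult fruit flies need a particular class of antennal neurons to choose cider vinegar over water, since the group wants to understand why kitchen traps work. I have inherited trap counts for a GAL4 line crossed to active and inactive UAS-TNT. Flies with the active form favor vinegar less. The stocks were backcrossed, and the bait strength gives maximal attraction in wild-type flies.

A bait that saturates wild-type attraction may still be too weak for the active TNT strain, which can apparently respond poorly with no driver present. That evidence is narrow and larval, so I must check adults myself. I will cross each TNT stock to our background flies and pilot these offspring, plus the driver with inactive TNT, across vinegar dilutions. The weakest bait attracting all three robustly and alike becomes my test dose. Running everything together, I will credit the neurons only if silenced flies fall below both the inactive control and active TNT alone.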